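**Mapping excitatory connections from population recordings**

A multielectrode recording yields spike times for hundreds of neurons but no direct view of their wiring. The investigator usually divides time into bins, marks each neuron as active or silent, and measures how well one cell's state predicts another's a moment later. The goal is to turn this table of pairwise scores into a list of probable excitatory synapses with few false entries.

Simply thresholding mutual information or transfer entropy can perform poorly, because both reward the prediction of silence. Even in an excitatory population, many leading pairs may be anticorrelated. Most of these are unconnected, and they force the threshold upward. Removing them can increase the yield at fixed precision severalfold, generally more than background correction adds.

Begin by choosing the timescale, comparing bin widths and lags in simulations resembling the preparation. True excitation can appear negative when the lag misses the synaptic delay. Where timing is precise and delays differ, scan lags with bins of about 1 ms before rejecting anything, and take each pair's sign at its cross-correlation peak. This adjustment is untested in combination with the full procedure, so include it in the simulations.

Next comes the decisive operation. Tabulate the source's binary state against the target's lagged state, giving counts n11, n10, n01 and n00. The correlation has the sign of n11·n00 − n10·n01. Plot the original score against lagged correlation, report the negative fraction of the upper tail, and retain only positive pairs. If that fraction is small, expect little benefit. Rejected pairs are not evidence of inhibition, since a lack of excitation can look similar.

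Three refinements follow. First, raise the retained scores to the power that makes them least skewed. Second, calculate each pair's background as the source's mean outgoing score times the target's mean incoming score, omitting the pair itself, and take residuals from a regression of score on background. Third, divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of the source's outgoing and the target's incoming residuals.

Finally, set the threshold in simulation and count the connections inferred at fixed precision after each operation. The evidence comes from one design of sparsely firing model network, so gains may differ elsewhere. Surviving pairs remain candidates, and inhibitory or unused synapses go undetected.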